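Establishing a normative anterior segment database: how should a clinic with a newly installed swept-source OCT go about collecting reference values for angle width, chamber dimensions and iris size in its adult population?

I would run a prospective, age-stratified study of about 300 adults under one fixed protocol, analysing one randomly chosen eye per person.

1. Obtain ethics approval and consent, then recruit from the community or patients' companions, because clinic patients are a biased sample. Aim for 30 men and 30 women in each of five age bands, from 18 to over 70.

2. Define eligibility through refraction, pressure, slit lamp examination, gonioscopy and disc assessment. Exclude glaucoma, previous intraocular surgery or laser, trauma, uveitis and drugs affecting the pupil. Keep otherwise healthy narrow angles, or you will bias the lower limits. Record ethnicity and axial length.

3. Scan before drops or contact procedures, after five minutes in darkness (below about 1 lux), with distance fixation. Take three radial scans, holding the lids clear without pressing on the globe.

4. Export angle opening distance and trabecular-iris space area at 500 and 750 micrometres, chamber depth, width and volume, lens vault, and iris thickness, area and volume. Always record pupil diameter, and state whether depth includes the cornea.

5. Pilot on 20 to 30 people with two operators and a repeat visit. Have a trained grader verify scleral spurs, usually the main source of error in angle measurements, and double grade 10% of the main study.

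6. Check the iris outlines, even on clear scans. Pigment obscures the root and the pupil margin blends into the lens, so automatic outlines can underestimate iris volume while barely affecting chamber volume. This may vary with software, so correct every slice in the pilot, extending the iris to the ciliary body junction and pupil margin, and compare volumes. If they differ appreciably, correct all scans or apply your own offset, and label reference values as automatic, corrected or estimated.

7. Model the 2.5th, 50th and 97.5th percentiles against age and sex, with confidence intervals. Quantile regression suits skewed angle data. Report quadrants separately, and remember that standalone subgroup limits need at least 120 people each.

If that is beyond your resources, verify published values from the same instrument and a similar population in 20 healthy people, accepting an interval if no more than two fall outside it. A multicentre study is better if you need separate limits for several ethnic groups.

Keep the raw scans and log the software version, since an update can shift segmentation and require reanalysis.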